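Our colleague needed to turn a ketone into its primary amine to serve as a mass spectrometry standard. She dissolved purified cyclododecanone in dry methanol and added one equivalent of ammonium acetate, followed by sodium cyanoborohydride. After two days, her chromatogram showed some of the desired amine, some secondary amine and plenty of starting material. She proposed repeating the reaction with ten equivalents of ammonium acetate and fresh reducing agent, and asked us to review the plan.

Her plan is sound. Adding more reagent can backfire when these reagents are used to label natural organic matter, where labeling can peak at an intermediate dose per sample oxygen and then fall. Weak labeling of such a mixture calls for trying lower doses as well as higher ones. Her substrate, however, is one purified ketone, given only one equivalent of ammonium. A large ammonium excess is standard here because it promotes imine formation and favors the primary amine. She should proceed, follow the reaction by chromatography, and do any acidic workup in a fume hood.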